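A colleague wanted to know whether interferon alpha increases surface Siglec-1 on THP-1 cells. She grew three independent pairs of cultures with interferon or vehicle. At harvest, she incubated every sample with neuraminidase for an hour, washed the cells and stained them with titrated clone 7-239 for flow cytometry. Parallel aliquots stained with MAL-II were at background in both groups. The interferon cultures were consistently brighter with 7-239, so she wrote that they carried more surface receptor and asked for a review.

Data like these arise when fluorescent antibody binds the epitopes it can reach, so brightness depends on both the amount of receptor and its accessibility. On a sialylated cell, Siglec-1 binds neighboring sialic acids, and this cis masking reduces staining by 7-239 despite its nanomolar binding. When one sample is desialylated and the other is not, a brighter signal can therefore appear without extra receptor. That comparison calls for clone 7D2, which is much less affected.

Here, however, every sample received neuraminidase just before staining, and MAL-II was at background in both groups. The masking ligands had been stripped from both sides of the comparison. Her reading is right, and she can finish the analysis in the ordinary way.

1. Gate live, single cells consistently, because dead cells and doublets can inflate fluorescence.
2. Confirm that each pair shared the same antibody concentration, cell number, staining time and detector settings. Fc receptor blocking should also match, as in any experiment with monocytic cells.
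3. Subtract each condition's own background median from its stained median, since stimulation can change background fluorescence.
4. Calculate the fold change for each pair as (interferon median − interferon background) / (vehicle median − vehicle background). If vehicle staining is barely above background, report the corrected medians instead, because the ratio will be unstable.
5. Show all three pairs and their spread, treating the independent cultures as the replicates.
6. State in the methods that all samples were treated with neuraminidase before staining, so that others can reproduce the measurement.

She does not need a second clone or a correction for accessibility to answer this question. The conclusion that interferon increased surface Siglec-1 in these cultures can stand as written.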